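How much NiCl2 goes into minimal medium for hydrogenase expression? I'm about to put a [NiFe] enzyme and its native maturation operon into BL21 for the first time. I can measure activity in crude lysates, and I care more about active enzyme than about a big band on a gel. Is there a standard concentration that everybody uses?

Test 0, 1, 25, 100 and 500 µM, three cultures apiece, in the medium and with the induction you actually intend to use. Read the final OD and the lysate's activity per milligram of protein.

There's no standard figure because different labs see different responses, and adding plenty to be safe can backfire. With the soluble hydrogenase from Cupriavidus necator in M9 autoinduction, 1 µM does the job. Going to 25–100 µM buys nothing or reduces activity, substantially if the permease HoxN1 is co-expressed. But don't just copy 1 µM either. The regulatory hydrogenase from that species, induced with IPTG, keeps improving to 100 µM even with a permease, though that is lightly replicated and wasn't checked against 1 µM. No one knows whether enzyme, medium or induction accounts for this.

Should all your lysates be weak, look at induction, iron, harvest and lysis. HoxN1 is also worth a try, with the series repeated. Otherwise, use 1 µM if activity tops out there, and if it goes on rising, use the least nickel that gets you full activity with acceptable growth.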